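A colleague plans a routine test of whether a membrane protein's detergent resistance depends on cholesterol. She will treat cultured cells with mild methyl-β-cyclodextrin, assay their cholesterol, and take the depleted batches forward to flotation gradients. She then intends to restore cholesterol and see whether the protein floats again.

A quick reading could label effective batches as failures, or mistake rescue for proof of cause. In N2a cells, proteins can shift while bulk cholesterol stays constant and phosphatidylcholine and sphingolipid shares fall, yet added cholesterol reverses it. Whether those lipids or unmeasured cholesterol loss are responsible is unresolved. Outcomes vary by laboratory, so she should check her cells, quantifying all three lipids per milligram of protein across vehicle, treatment, add-back and time-matched recovery. I recommend proceeding with those additions and fractionating every batch, whatever its cholesterol reading.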